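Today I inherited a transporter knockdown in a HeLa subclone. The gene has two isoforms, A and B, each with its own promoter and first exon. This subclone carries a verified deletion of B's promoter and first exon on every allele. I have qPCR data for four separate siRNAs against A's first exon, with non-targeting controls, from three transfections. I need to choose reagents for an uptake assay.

Do I need to follow another transcript? When cells express several isoforms, an siRNA against one can push the others up or down, and each needs measuring. Here the deletion prevents B from being made, so there is no sibling level to shift and no ratio to calculate. The ordinary analysis is right. I will normalize A to the reference gene, calculate 2^(−ΔΔCt) against the non-targeting control and compare the three transfections. The siRNAs that consistently deplete A will go forward separately, so I can check that their uptake results agree.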